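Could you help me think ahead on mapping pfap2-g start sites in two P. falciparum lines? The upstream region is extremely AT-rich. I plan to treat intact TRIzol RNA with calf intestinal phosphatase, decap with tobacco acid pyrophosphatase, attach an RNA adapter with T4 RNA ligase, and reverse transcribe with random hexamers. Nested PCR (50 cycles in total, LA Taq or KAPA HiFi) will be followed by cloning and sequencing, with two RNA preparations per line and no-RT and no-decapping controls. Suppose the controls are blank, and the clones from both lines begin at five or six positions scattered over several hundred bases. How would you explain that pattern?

The first consideration is which RNA ends can receive the adapter. Phosphatase removes the 5′ phosphates from broken RNA, and pyrophosphatase then exposes a ligatable phosphate on capped molecules. Degradation products that escaped the phosphatase would also appear without decapping, so that blank control argues strongly against them. The blank no-RT control argues against DNA contamination.

A more serious possibility is that the method favours short products. Ligase has sequence preferences, reverse transcriptase can stall on AU-rich templates, and 50 PCR cycles followed by cloning will favour short, easily amplified inserts. However, a prematurely terminated cDNA never reaches the adapter and so lacks the forward primer site. It is lost without creating a false start. To manufacture the whole pattern, internal mispriming or template switching would have to recur at the same positions while depending on decapping, which is unlikely. Clones showing the complete adapter end joined directly to genomic sequence would make it less likely still. Polymerase slippage in A or T runs could blur a position by a few bases, but could hardly scatter it over hundreds. Size bias can therefore substantially alter clone frequencies and hide a distant start, but is a poor explanation for the ends actually recovered.

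The biology readily supplies such a pattern. P. falciparum promoters commonly initiate transcription at multiple positions across broad AT-rich regions, and agreement between two lines fits a shared property of the promoter.

The likeliest explanation is that pfap2-g has several real transcription start sites, producing capped transcripts with different 5′ leader lengths in both lines. The five or six positions are best reported as an initiation region spanning several hundred bases, with most confidence in those recurring across RNA preparations. Clone counts should not be read as relative usage, and additional starts further upstream remain possible.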